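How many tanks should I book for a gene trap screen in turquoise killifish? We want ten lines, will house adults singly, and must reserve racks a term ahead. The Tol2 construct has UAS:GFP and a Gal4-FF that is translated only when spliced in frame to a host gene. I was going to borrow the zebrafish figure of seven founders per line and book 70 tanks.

Best answer: You are borrowing a success rate from a stronger version of the tool. Near a detection limit, yield needn't decline gently with strength. A somewhat weaker tool can lose almost every hit, especially when little of it is made.

Seven founders per line applies to Gal4-VP16, with the brightest embryos selected. Yours is an attenuated activator, dependent on a host gene for its supply and encumbered by a fusion. In zebrafish that can mean no lines from a small screen, probably through insufficient reporter activation. The evidence covers one backbone, so I only suspect it in killifish, but 70 tanks could produce nothing, and tripling the booking would be no guarantee.

Settle the activator before reserving racks. Default to Gal4-VP16, whose overexpression toxicity hasn't been apparent in zebrafish trap lines. Inject it beside your construct at equal doses, with and without transposase, and image stage-matched embryos identically. Look for transposase-dependent fluorescence and normal development, and give up Gal4-FF if it is dimmer. Then raise the brightest 20–30%, treat 70 tanks as provisional, and revise the number after your first crosses.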